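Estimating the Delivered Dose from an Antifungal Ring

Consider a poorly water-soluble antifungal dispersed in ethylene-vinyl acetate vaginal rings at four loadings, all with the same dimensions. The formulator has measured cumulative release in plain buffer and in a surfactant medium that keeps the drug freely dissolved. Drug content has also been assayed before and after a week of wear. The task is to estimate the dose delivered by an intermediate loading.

Each of these measurements reflects the slowest step in its surroundings. In the surfactant medium, a sink, that step is diffusion through polymer, so release grows with loading. The vagina offers only about 0.5–0.75 mL of fluid, which may saturate even while absorption continues. Removal of dissolved drug then sets the pace, and scaling from sink results exaggerates delivery above a threshold loading.

Superimposed buffer curves suggest such a ceiling. Confirmation requires two worn loadings that lose similar masses while retaining most of their drug, since a closed vessel can saturate when the body does not.

To predict delivery, describe each sink curve by P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)), where the burst P0 and pools A and B sum to the loading. Replace α and β with α/(1 + γ) and β/(1 + γ), adjusting only γ until the curve matches mean loss during wear. Every loading needs its own γ. Interpolate among these values to slow the intermediate ring's sink curve.

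Experience with this procedure is narrow, so test it by withholding a loading. A matrix that releases too slowly to saturate the fluid may still follow square-root scaling.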